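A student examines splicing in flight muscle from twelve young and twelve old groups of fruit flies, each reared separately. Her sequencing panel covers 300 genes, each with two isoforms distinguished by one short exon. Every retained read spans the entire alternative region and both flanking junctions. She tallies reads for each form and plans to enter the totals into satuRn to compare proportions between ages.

**1. When do isoform counts need rescaling?**
When reads fit multiple transcripts, dividing estimates by their resampling overdispersion helps edgeR, limma and gene-level DEXSeq. It barely helps DRIMSeq and harms satuRn.

**2. Does that apply here?**
No. Each read reveals its isoform, so her tallies carry no assignment uncertainty and suit these tools unchanged.

**3. Should she proceed?**
Yes. satuRn takes raw counts, and twelve replicates avoid its weakness at three to five, where diffSplice is preferable. Performance varies across labs, so she should inspect her P-value histogram for flatness away from zero.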